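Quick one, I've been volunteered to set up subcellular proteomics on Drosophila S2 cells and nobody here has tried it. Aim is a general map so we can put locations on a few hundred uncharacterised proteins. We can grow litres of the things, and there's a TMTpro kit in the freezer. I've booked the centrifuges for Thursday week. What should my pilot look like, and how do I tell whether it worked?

Pilot one differential centrifugation series, and check it before using the TMTpro.

1. Break about 200 million cells in detergent-free 250 mM sucrose, HEPES and protease inhibitors. Practise beforehand with a tight Dounce or ball-bearing homogeniser, aiming for 80 to 90% trypan-positive cells with intact nuclei.

2. Clear at 200 g, then pellet at 4°C at 1,000, 3,000, 5,000, 9,000, 12,000 and 15,000 g (10 to 15 minutes each), then 30,000, 79,000 and 120,000 g (20, 45 and 45 minutes). Keep the supernatant.

3. Blot for ATP5A, Calnexin 99A and tubulin, or run label-free MS. If profiles differ, label 25 to 50 µg per fraction.

It worked if known organelle markers form separate PCA clusters, in which case run three replicates. Even good runs may leave ER near peroxisomes or plasma membrane, and lysosomes near mitochondria. This varies between labs and cell types, so check your markers in later components too. If everything pellets early, improve lysis. If organelles you need still overlap, try an iodixanol gradient.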